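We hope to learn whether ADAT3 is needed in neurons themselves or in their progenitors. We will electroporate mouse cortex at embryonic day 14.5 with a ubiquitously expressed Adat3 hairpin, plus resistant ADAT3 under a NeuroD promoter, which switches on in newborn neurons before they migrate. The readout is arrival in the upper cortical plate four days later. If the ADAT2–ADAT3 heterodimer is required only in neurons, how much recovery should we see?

Most people would ask whether the rescue comes on too late, but your promoter is active before migration starts. The harder issue is that the working unit contains two proteins, and your construct encodes one. Cells don't necessarily keep a reserve of either, and a newly made subunit that finds no mate may aggregate before it does anything useful.

In your neurons, the added ADAT3 would have to recruit native ADAT2. Expect little or no recovery even if your hypothesis is right, because ADAT3 alone doesn't correct neuronal Adat3 knockdown. Imbalance between the subunits is the probable reason, though that is inferred from the protein's behaviour in vitro. You would be tempted to assign the requirement to progenitors, or to decide that the hairpin hits another gene, and neither would follow.

Although your hairpin spares Adat2, the rescue should supply it as well. Put ADAT2 under the same NeuroD promoter, so that both proteins appear in the same cells at the same stage. Compare the pair with each subunit alone, empty vector and a non-targeting hairpin, and also express ADAT2 and the pair without knockdown. Begin around 0.75 µg/µl of ADAT3 plasmid and titrate, since modestly less may rescue only partly. If neuronal expression is sufficient, the pair should bring positioning close to control.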